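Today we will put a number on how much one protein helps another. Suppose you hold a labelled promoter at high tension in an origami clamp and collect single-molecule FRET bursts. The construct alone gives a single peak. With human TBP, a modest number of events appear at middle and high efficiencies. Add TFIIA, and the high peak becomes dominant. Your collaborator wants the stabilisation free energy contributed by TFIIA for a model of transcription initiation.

Most people would count all new events as bent and compare the odds. But protein and origami together can create mid-FRET background that the protein-free sample never shows. A background share m raises the bent fraction f by m(1 − f), so the weaker condition gains most and the stabilisation comes out too small.

First, then, repeat the measurements on the free labelled duplex under matched conditions, and on origami with its spring cut. Is the middle density missing on the duplex, yet steady on origami across forces, promoters and proteins? If so, give it a Gaussian of fixed area, estimated from normalised histograms with well-resolved outer peaks. Take K = A_bent/A_unbent, and calculate ΔΔG = −RT ln(K_with/K_without), comparing samples with and without TFIIA. Check the residuals, and vary the fixed area to see how far the energy moves.

If the duplex shows that density too, or it tracks force or TFIIA, do not fix it. Investigate dyes, intermediates and fast exchange. We do not know what causes this background, so only your controls justify setting it aside.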